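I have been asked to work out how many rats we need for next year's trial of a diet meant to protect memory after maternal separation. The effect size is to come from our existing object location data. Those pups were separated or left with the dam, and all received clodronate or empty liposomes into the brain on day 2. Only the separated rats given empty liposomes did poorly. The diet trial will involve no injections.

I cannot borrow that effect size yet. Empty liposomes can alter newborn microglia, so our deficit may require separation plus the injection or its contents. Clodronate would prevent that deficit too, yet the diet could have nothing to correct. This is unproven, but testable. I will first request uninjected, saline, empty liposome and clodronate groups under both rearing conditions, then calculate separated minus normally reared scores within each treatment and sex. Similar gaps across the three controls would reassure me. The uninjected gap, with its uncertainty, will set my sample size.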